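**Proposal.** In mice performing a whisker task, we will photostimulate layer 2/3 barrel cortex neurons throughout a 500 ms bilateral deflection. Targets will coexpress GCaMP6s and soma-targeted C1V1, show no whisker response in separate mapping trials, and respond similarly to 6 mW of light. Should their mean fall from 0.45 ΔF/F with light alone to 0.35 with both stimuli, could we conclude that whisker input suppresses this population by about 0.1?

**Review.** I paused over the use of a single mean, because unaffected members can disguise how strongly the others change. That requires a mixed population. In this preparation, it arises when well-driven neurons, whose light and whisker responses add about linearly, are counted alongside untuned or oppositely tuned neurons, which fall short. The loss then appears smaller and more widespread than it is.

Your selection criteria admit no whisker-driven neurons, so the class that would dilute the estimate is missing. The conclusion would be sound, and 0.1 ΔF/F is the expected size for such cells. Average the targets and report the difference as proposed.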